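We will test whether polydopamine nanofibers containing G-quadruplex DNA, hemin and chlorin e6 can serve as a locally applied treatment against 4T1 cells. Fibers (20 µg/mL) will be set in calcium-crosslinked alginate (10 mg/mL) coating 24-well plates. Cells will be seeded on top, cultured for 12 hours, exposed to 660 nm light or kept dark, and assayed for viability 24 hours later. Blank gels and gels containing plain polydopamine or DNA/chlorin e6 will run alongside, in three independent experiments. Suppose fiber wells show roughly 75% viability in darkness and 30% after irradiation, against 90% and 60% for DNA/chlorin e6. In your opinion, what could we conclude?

The straightforward reading is that the fibers are modestly toxic in darkness and considerably more effective under light. Irradiation leaves 40% of the dark viability in fiber wells (30/75), compared with about 67% for DNA/chlorin e6 (60/90), so their advantage goes beyond their greater dark toxicity.

One might worry that the alginate starves the fibers of oxygen and hides their activity. That would require a substantial diffusion barrier, but a 10 mg/mL gel is about 99% water, and oxygen and hydrogen peroxide move through it nearly as fast as through medium. Oxygen crosses a few hundred micrometres of such a gel in roughly a minute, and the fibers best placed to damage cells lie at the surface directly beneath them. The DNA/chlorin e6 comparator is in the same gel. Any restriction would also tend to reduce killing, so it could not account for the strong response observed. Since the intended use is local application, activity within a gel is the relevant thing to measure.

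The straightforward reading holds. Provided the differences are consistent across the three experiments, the gel-embedded fibers reduce 4T1 viability by about 25% in darkness and 70% with 660 nm light, outperforming the DNA/chlorin e6 preparation tested. The blank and plain polydopamine gels will show how much the matrix and polymer contribute. This would be sound in vitro support for developing the fibers as a locally applied, light-activated treatment.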